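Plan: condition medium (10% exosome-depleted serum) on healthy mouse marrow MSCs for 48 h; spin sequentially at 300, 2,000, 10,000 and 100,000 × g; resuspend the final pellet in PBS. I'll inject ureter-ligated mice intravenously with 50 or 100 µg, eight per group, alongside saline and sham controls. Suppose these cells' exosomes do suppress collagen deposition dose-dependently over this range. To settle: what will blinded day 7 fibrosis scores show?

Let's start with what reaches the pellet. Broken cells could contribute endoplasmic reticulum fragments, but healthy MSCs should lose only a few percent of their number, roughly, and the 2,000 and 10,000 × g spins remove most large debris. To change our prediction, the remainder would have to displace most of the exosomes or oppose their effect. Neither is likely, although a calnexin blot would help with attribution.

Next we can compare protein amounts. The medium holds roughly 4 mg/ml of serum protein, so 10 µl left behind adds about 40 µg, against perhaps tens of micrograms of vesicles per tube. That could appreciably inflate our nominal dose, so we should drain thoroughly and preferably wash in PBS. Still, both doses come from the same preparation, so one delivers twice the exosomes of the other. Carry-over would more plausibly shrink the benefit than abolish it.

By day 7, obstruction produces clear interstitial collagen, with room for treatment to reduce it. Given the assumed activity, we should see minimal scores in shams, the highest with saline, lower scores at 50 µg and lower still at 100 µg. Protection will probably be partial because the ureter remains tied, and the two dose groups may overlap.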